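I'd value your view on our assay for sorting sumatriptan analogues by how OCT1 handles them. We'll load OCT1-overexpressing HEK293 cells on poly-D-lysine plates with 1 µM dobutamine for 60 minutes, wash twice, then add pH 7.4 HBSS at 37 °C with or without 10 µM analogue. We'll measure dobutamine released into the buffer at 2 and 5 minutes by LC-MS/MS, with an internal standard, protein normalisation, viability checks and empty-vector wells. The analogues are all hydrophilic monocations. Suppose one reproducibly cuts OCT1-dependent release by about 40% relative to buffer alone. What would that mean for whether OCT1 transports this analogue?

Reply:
It helps to follow the transporter round its cycle. After releasing dobutamine outside, OCT1 must face inward again before it can export another molecule. In plain buffer it returns empty, whereas with an external substrate it can return loaded. Release speeds up if the loaded return is faster than the empty one and slows down if it is slower. A blocker that binds without crossing also slows release, so two quite different compounds could give your result.

Could the decrease simply be an artefact? Toxicity or unequal cell numbers should show up in your viability and protein measurements, and the empty-vector wells account for passive leak. Dobutamine is a catechol that can oxidise in warm neutral buffer, but these incubations are brief and matched, while a suitable internal standard handles ion suppression. Nor does blocked reuptake explain it, since that would leave more dobutamine outside. I would accept the 40% as a real effect on OCT1.

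The chemistry of your series adds another difficulty. Hydrophilic monocations cross membranes poorly on their own, but they are just the sort of compound OCT1 carries, and sumatriptan itself is a good substrate. In overexpressing cells, helped by the negative membrane potential, a transported analogue could accumulate within minutes and compete with dobutamine at the inner face. Efficient transport could therefore reduce release too. The size of the decrease cannot separate these cases, because partial occupancy by a pure blocker at 10 µM could just as easily produce it.

My reading is that the analogue interacts with OCT1 and that its transport remains undetermined. I am quite sure it should not be classed as a nonsubstrate on this evidence. Make that call by measuring the analogue itself in lysates of OCT1 and empty-vector cells after a two-minute uptake without dobutamine, using your existing LC-MS/MS setup. Include wells with an OCT1 inhibitor, since excess accumulation that disappears under inhibition would be good evidence that the analogue is carried.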